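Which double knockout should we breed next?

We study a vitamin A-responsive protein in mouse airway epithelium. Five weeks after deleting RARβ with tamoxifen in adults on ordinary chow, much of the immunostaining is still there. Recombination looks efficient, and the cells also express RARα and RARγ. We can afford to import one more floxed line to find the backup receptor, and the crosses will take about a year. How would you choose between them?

Picking either line now would treat the remaining stain as proof of a backup receptor, and you could spend a year chasing one that doesn't exist. Chow is rich in vitamin A, so your target was induced before RARβ disappeared. Expression established that way can last for weeks, and a later harvest may still mislead you.

Use your current line to ask whether the target can be switched on after RARβ is gone.

1. Confirm in controls that removing vitamin A lowers the protein and returning it restores expression.
2. Feed pregnant females a vitamin A-free diet from embryonic day 14, and keep their pups on it after weaning, with regular weight and health checks. Later withdrawal may fail because the liver stores the vitamin.
3. Inject four-week-old knockouts and Cre-negative littermates with 2 mg tamoxifen intraperitoneally on three consecutive days.
4. At five weeks, provide matched food containing 14,000 IU/kg vitamin A to recover control expression. Leave some animals of each genotype depleted.
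5. Harvest at six weeks, verify deletion again, and score strongly and weakly stained epithelium separately.
6. Check that depleted animals are low and refed controls reach the level of mice that were never deprived. Adjust the intervals if they don't.

Now compute dependence = 1 − (knockout rise / control rise), where each rise is refed minus depleted signal.

A value near one means that other receptors contribute little to induction without RARβ, so hold off on the import. A substantial rise in well-deleted cells gives you a real reason to test a second receptor, although it won't tell you which.

The schedule comes from limited work on brain vessels, so the checks in steps 1 and 6 matter in airway. It also leaves open whether another receptor helps maintain expression that is already established.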